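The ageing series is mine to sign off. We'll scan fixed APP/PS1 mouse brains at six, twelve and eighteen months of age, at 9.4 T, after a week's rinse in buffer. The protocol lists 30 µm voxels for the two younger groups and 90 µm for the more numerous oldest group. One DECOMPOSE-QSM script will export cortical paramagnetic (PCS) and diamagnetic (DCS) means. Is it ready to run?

One point on my curve will be measured with a blunter probe than the rest. Once a probe is wider than the things it detects, their signals blend into the surroundings, and software that assigns signal to opposite classes may redistribute it. Using one script doesn't prevent that.

Most plaques measure less than 70 µm, so the switch crosses their size range. They are chiefly diamagnetic, and diluting them while undersampling their fields probably drives the error. I'd see an apparent late surge of iron, with amyloid growth understated, and it would be plausible enough to publish.

The plan needs changing, because enlarging voxels from 30 to 90 µm pushes mean PCS up and mean |DCS| down in unchanged cortex. I'll request 30 µm for all ages. Failing that, I'll truncate the younger groups' k-space to 90 µm, preserving the field of view, and repeat the whole reconstruction from phase unwrapping through decomposition. Any kernel defined in voxels must be rescaled to keep its physical width. The age trend gets fitted only once all three groups share a resolution.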